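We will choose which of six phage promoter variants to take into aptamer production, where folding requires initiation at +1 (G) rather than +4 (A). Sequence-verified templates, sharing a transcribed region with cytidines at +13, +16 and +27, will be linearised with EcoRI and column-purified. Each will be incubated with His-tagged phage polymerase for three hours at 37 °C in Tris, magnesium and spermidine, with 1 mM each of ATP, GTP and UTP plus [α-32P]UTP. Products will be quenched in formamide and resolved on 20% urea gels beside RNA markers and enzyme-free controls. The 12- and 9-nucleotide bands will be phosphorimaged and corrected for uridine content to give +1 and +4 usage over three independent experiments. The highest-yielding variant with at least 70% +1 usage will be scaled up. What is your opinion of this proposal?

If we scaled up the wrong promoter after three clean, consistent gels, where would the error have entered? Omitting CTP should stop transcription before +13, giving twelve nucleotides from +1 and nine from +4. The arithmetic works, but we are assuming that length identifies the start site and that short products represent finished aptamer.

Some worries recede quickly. EcoRI leaves 5′ overhangs, which rarely encourage end initiation, and a 20% gel easily separates nine nucleotides from twelve. The halt is less secure. Over three hours with 1 mM nucleotides, misincorporation or trace CTP could carry some polymerases past +13. What would they make? They would stop before +16, and an RNA running from +4 to +15 is twelve nucleotides long, exactly like our supposed +1 product.

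If we changed nothing, we would see sharp bands at both expected positions, blank enzyme-free lanes and good agreement between experiments. Suppose a variant starts at +1 only half the time, and 60% of transcripts leak past the first stop. Every hundred RNAs would give twenty 9-mers, fifty 12-mers and thirty unscored 15-mers. We would report 50/70, or 71% correct initiation, and might scale up a promoter that makes half its aptamer with the wrong end. The real leak is unknown, but our scoring ignores it.

Before choosing, we should transcribe each variant with all four nucleotides and map the 5′ ends by primer extension against defined +1 and +4 transcripts. That identifies the starts in the finished aptamer itself. We then take the highest full-length yield among variants with at least 70% +1 ends.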